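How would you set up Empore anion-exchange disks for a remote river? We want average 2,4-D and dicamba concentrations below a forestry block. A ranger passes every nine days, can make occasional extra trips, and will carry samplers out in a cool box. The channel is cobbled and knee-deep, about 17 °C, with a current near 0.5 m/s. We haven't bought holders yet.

Travel is setting your exposure time, and equipment left to suit a timetable can easily be left longer than it lasts. With nobody watching, you find out only when the sampling period is beyond repeating.

The ranger's round is two days longer than the week or so after which these disks, uncovered in such flow, can start losing their integrity. The reason is unknown, but each trip could bring back disks that are hard to handle and extract. Bare disks suit only screens of one to four days.

Buy holders that take a 0.2 µm polyethersulfone membrane over the disk, and calibrate the complete unit in spiked river water. Even then, half of equilibrium can arrive in six days, and overrunning the linear period makes steady concentrations read low. Check that each herbicide's uptake slope holds through day nine, and if it doesn't, request a changeover midway.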